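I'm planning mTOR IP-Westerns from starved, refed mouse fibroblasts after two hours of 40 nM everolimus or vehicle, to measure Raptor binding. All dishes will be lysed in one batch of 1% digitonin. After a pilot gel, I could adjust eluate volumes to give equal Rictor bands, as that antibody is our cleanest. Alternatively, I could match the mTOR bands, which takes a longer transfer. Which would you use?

Digitonin is notorious for varying between preparations, but your single batch takes care of that. Look instead at what you would be defining as constant. Equalising on a binding partner presumes that treatment leaves its attachment alone, and evidence that its pathway still works cannot establish this. Signaling is a net result within the cell, whereas an eluate contains only what endured extraction.

Rictor seems safe because short rapalog treatments spare mTORC2 signaling. If its recovery falls, though, you will load extra treated eluate to compensate, topping up Raptor and concealing some or all of the loss you want to measure.

Under your conditions it does fall. Everolimus reduces both Rictor and Raptor in mTOR precipitates within two hours, while phospho-AKT S473 is unaffected. The explanation is not yet known. Take the longer transfer and match on mTOR. Quantify each partner against the mTOR in its lane, then divide by the corresponding vehicle ratio, for about four matched biological replicates or more. Expect a weaker Rictor band in the treated lanes, and keep it as a result.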